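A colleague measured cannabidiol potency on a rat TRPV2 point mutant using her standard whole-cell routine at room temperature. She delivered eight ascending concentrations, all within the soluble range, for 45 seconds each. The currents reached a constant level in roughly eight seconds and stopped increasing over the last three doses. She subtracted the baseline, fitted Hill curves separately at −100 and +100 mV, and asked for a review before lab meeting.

Her analysis is sound. The concern with cannabinoids on rat TRPV2 is that small, sluggish responses may be read before they finish developing. When that happens, the remedy is to sensitize once by heating to about 60 °C without agonist and then measure at a constant 42 °C. Her construct reaches steady state in eight seconds, comfortably within each application, and her curve has a clear top. Adding heat would solve nothing here. She should present the fits as they stand, labeled with the mutant, voltage and recording temperature.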